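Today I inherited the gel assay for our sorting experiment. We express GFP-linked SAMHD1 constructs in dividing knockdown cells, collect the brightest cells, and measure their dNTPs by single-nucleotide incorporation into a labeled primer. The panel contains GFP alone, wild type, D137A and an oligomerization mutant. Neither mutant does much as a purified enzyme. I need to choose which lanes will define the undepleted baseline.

The usual choice would be to average both mutants with GFP alone, but that could drag my baseline down. These mutations disturb activation or assembly, and such proteins can still deplete dNTPs when overexpressed. Our brightest cells are exactly where I should allow for that. I expect D137A to give less extension than GFP alone and more than wild type.

I'll use GFP alone as the baseline and request D207N, with its damaged catalytic site, as the inactive control at matched expression. After converting bands within the linear range to dNTP per cell, I'll compute R = (GFP − mutant) / (GFP − wild type) across independent transfections. D207N should sit near zero. R describes depletion, so I won't report it as a catalytic rate.

This behavior rests on little evidence, and not every lab sees it. I'll try one pilot sort and verify the order by LC-MS/MS. If either regulatory mutant depletes, a dimmer gate and a knockout host will help me investigate why.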